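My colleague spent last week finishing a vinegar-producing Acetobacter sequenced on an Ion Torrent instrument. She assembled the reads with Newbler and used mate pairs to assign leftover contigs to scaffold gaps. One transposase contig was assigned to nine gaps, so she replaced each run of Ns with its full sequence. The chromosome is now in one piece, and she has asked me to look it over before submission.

Newbler contigs can overlap their neighbours, and a collapsed repeat can end in sequence taken from just one of its locations. Both features arise during assembly, so using Ion Torrent reads does not remove them. Her nine fills may therefore contain duplicated bases and misplaced flanking DNA, and they should be rebuilt.

She should use BLASTN to compare the 1,000 bases on either side of each gap with all contigs, on both strands. Reasonable starting filters are over 95% identity and an E-value under 1e-10 within the local alignment. A correctly oriented hit entering the gap counts even when the transposase contig's tip fails to align. Requiring agreement to the last base could reject most of the real joins. Since no tip-length limit is established, she should inspect each tip and search for it among the other flanks.

She should then trim conflicting tips, preserve the unique flanks, and build a consensus containing each overlap once. Before submission, she should check lengths against the mate-pair estimates and remap the pairs.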